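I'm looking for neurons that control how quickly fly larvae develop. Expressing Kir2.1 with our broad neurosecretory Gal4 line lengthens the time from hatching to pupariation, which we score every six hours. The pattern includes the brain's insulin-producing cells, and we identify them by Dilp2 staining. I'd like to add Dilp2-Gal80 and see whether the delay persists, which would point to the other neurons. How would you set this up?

Choose the repressor by how well it blocks your driver. If Dilp2-Gal80 supplies too little, partly silenced insulin cells could cause a delay that you would blame on other neurons. These cells also express Dilp3 and Dilp5, and a co-expressed gene's promoter sometimes protects better, though I cannot predict the ranking here.

Combine each Gal80 candidate you can obtain with your driver and UAS-mCD8-GFP. Stain for Dilp2 and GFP across the larval stages. Keep a line that leaves insulin cells GFP-negative and your targets GFP-positive, then time pupariation alongside parental and no-Gal80 controls.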